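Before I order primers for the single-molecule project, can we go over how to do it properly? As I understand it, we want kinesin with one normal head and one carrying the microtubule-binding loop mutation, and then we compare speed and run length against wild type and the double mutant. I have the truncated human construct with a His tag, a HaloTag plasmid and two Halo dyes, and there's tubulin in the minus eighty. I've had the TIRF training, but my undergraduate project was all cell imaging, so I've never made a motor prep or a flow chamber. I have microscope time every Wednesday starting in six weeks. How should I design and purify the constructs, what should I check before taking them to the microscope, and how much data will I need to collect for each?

I'd coexpress both chains from one Duet plasmid, using kinesin-1 truncated near residue 560 so it dimerizes well. Give one chain a C-terminal Halo-Strep tag and the other a C-terminal His tag. Build wild type, heterodimer and double mutant identically, with the heterodimer's mutation on the Halo chain so contaminating wild-type homodimers stay invisible.

Induce BL21(DE3) with 0.2 mM IPTG overnight at 18 °C. Purify over nickel then Strep-Tactin, keeping 1 mM magnesium and 0.1 mM ATP throughout. Label with threefold excess dye, gel-filter and snap-freeze single-use aliquots with sucrose.

Check for equimolar chains on a gel, labeling efficiency and microtubule-stimulated ATPase. Test for partner swapping too, by mixing preps labeled with your two dyes and looking for two-color motors accumulating over a session.

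Make chambers from double-sided tape and coverslips, attach taxol-stabilized microtubules with anti-tubulin antibody, and block with Pluronic F-127 and casein. Start with 100 pM motor in BRB80, 1 mM ATP, 10 µM taxol and oxygen scavenger, at 5 to 10 frames per second.

Collect about 200 runs per construct from each of three preps, accounting for bleaching and microtubule ends. Record landing rates too, since the double mutant may barely walk.

Allow three weeks for cloning, two for purification and one for practicing chambers, then spend your first Wednesday on wild type, expecting roughly 600 to 800 nm/s and 1 µm runs.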